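A flat-mounted retina with more cells per square millimetre looks better populated, yet it may simply have lost its sparse edge during dissection. Even flawless counting then gives too high a density and too low a total. In any specimen whose contents vary with position, omitting a region changes both how much you find and what seems typical.

Users of our imaging service should bear this in mind with requests like the following.

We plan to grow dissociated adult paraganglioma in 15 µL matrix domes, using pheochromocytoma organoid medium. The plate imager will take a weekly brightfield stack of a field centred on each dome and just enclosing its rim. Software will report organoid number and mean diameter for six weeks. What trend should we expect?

Here the camera does the trimming, and the surrounding floor is the missing edge. In the closely related pheochromocytoma, organoids can appear outside the dome from about two weeks, while an internal network contracts into a separate dense cluster by about four. If paraganglioma behaves similarly, which needs checking, expect falsely low counts and perhaps a jump in diameter when the software measures that cluster.

Retinas can be compared within a region preserved in all of them, but your shared region might exclude the organoids altogether. Book weekly 4× wall-to-wall scans instead, starting at plating and covering floor and dome depth. Score dense clusters separately. Until the scans establish where organoids grow, check spent medium before discarding it, and collect the medium and a floor rinse before dissolving any dome.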